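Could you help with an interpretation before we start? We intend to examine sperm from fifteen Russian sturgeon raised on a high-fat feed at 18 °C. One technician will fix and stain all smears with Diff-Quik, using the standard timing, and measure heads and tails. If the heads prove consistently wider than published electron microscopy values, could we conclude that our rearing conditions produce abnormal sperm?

Your fish and the reference fish would differ in how their cells were prepared, as well as in how they were raised. Whenever preparation changes along with the factor of interest, its effects can pass for biology. A single careful operator makes such an error more reproducible without making it smaller.

In this case the stain alone would push you towards the result you describe. Diff-Quik swells Russian sturgeon sperm heads even after fixation, so healthy males could look abnormal and you might change a perfectly good diet. Neither the mechanism nor the size of the swelling is established, so you couldn't subtract it.

Very short dips leave tails almost invisible, and plain eosin swells heads too. Use Spermac, which displays head and tail with dimensions near the electron microscopy figures. Allow 5 minutes for fixation, 15 minutes for drying at 37 °C, and 1 minute in each of A, B and C, rinsing after each. Expect widths around 1.3 µm, and include conventionally reared males, stained alongside, before blaming any excess on husbandry.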